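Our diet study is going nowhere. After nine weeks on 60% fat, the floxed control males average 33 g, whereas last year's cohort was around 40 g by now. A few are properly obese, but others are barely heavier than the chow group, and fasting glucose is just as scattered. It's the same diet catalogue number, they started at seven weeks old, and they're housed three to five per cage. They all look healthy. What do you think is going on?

My best bet is that this cohort differs genetically from last year's. Floxed lines often carry a mixture of B6J, B6N and 129, or background introduced by a Cre cross, and a change of breeders can shift both weight gain and glucose. Even pure B6 males include poor responders, but a 7 g fall in the mean deserves investigation.

First plot individual weight curves by cage and by parents, alongside last year's. That helps separate the main possibilities:

- If weight follows parentage, suspect background. Check the pedigree and send a few heavy and light mice, plus last year's DNA if available, for a SNP panel that distinguishes substrains. If mixed, backcross to one defined substrain. Also type each mouse for Nnt, a mitochondrial redox gene that affects insulin secretion, using a PCR that distinguishes both alleles. It is partly deleted in B6J but intact in B6N and 129, so even littermates in a line labelled B6J can differ. It may not explain your scatter, so compare genotypes with weight and glucose, and include it as a covariate if it varies within groups.
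- If each cage contains heavy and light mice, or larger groups do worse, consider social stress. Look under the fur for rump and tail wounds, and separate aggressors. Next time, use equal groups of three or four established at weaning.
- If whole cages lag, or gain slowed on a particular date, check food and environment. Compare diet lot and age, room temperature, rack position, building work and health reports. High fat diet goes rancid, so store it cold and replace it completely once or twice weekly. Make sure nobody is topping up with chow.
- If the light mice started small, look at litter size, since pups from large litters tend to gain less. Balance future groups by starting weight and litter.

For this cohort, open a fresh bag, weigh weekly and continue to 14 to 16 weeks if your protocol allows. Measure glucose after a consistent five to six hour fast, adding insulin and fat mass if possible. Keep the poor responders in the analysis, and compare knockouts only with concurrent littermates, accounting for cage.

If it remains unexplained, run eight to ten purchased B6J males alongside the next cohort. Normal gain in those points to your colony, while poor gain in both points to the diet or room.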